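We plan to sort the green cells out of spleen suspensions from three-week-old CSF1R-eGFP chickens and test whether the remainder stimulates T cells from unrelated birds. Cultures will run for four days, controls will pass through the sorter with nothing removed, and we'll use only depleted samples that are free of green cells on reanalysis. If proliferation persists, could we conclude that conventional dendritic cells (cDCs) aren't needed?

Most reviewers would ask about green cells slipping through the sorter, but your reanalysis covers that.

My concern is that you remove cells by a label and then draw a conclusion about a cell type. Any members that a tool fails to reach go on working, so the population seems to matter less than it does. Something similar happens when a plasmid is delivered to a well of mast cells: those that receive none keep secreting normally and mask the introduced gene's effect.

Your untouched cells would be cDCs that aren't green. They would pass the purity check, enter the culture and perhaps drive the proliferation themselves, leading you to dismiss the very cells responsible.

In this line, such cells are known to exist. About a fifth of splenic cDCs show little or no eGFP, for unknown reasons, although they carry as much surface CSF1R as the others. Continued proliferation would therefore leave your question open.

Deplete by identity instead. Stain for FLT3, and detect XCR1 with fluorescent XCL1. Plot the two for all live singlets, whatever their eGFP, and remove the FLT3-high XCR1-positive cluster. Stain your mock-sorted controls identically, and judge depletion by reanalysing that same plot, using eGFP only to describe the cells you removed.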